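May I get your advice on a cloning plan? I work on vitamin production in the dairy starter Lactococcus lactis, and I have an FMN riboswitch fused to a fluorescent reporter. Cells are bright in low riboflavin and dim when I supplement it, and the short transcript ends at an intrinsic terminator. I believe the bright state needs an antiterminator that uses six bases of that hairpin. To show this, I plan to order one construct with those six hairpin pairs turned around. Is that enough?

One construct could leave you with bright cells and no explanation. Turning pairs around can itself weaken a terminator, sometimes after only four at the loop end, although the stem still pairs and its GC content and U-tract are the same. That number has little evidence behind it and may differ in Lactococcus.

Work inward from each end of your six pairs, adding one reversal per construct. Most importantly, clone each resulting terminator, and the native one, in a second reporter without the aptamer. Make sure that this deletion also removes the antiterminator's upstream strand.

Measure these alongside the whole switches in low and high riboflavin. Subtract cell background from everything, then divide each terminator-only signal by the signal from a matching reporter with no terminator. Keep mutants that leak about as little as the native hairpin, given your replicate spread and regulatory range.

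Your evidence will be the smallest retained mutants that remain dim in both media, with both directions agreeing. A bright mutant whose control leaks leaves your idea untested, whereas one with a tight control hints at another upstream fold.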